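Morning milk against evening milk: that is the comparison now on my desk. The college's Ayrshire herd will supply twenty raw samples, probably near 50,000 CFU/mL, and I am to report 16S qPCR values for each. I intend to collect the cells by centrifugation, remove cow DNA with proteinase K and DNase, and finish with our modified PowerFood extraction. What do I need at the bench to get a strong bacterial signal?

A Ct from host-depleted raw cow's milk depends on how the casein is handled. Calcium holds casein micelles together, and EDTA disperses them by binding it. My instinct would be to spin first and loosen the pellet with a quick, small dose. But a larger dose in the whole milk brings the 16S Ct down by nearly two cycles, and the pellet no longer looks clotted. It takes ten times more EDTA, which I can easily spare.

Here is what I will do with each sample.

1. Before any centrifugation, I mix 45 mL milk with 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE. This is the step that earns the stronger signal.
2. I spin at 13,000 × g for 20 minutes at 4 °C, lift off the fat and resuspend the pellet in about 1 mL supernatant.
3. I spin at 16,000 × g for 1 minute and draw the liquid down to 100 µL.
4. I add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL), then incubate for 30 minutes at 55 °C and 350 rpm.
5. I spin at 5,000 × g for 5 minutes and discard the supernatant with its released cow DNA. The pellet goes into 80 µL water, 10 µL 10X DNase buffer with MgCl2 and 10 µL DNase I (1 U/µL).
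6. I incubate for 20 minutes at 37 °C and 350 rpm, then inactivate for 10 minutes at 85 °C.
7. I extract, adding lysozyme, mutanolysin and proteinase K before bead-beating.

Depletion leaves about tenfold less total DNA, with a higher bacterial fraction, so low concentrations will not alarm me. For twenty samples I will set aside 60 mL of EDTA stock and 40 mL of TE, and dose every morning and evening tube before it enters the centrifuge.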